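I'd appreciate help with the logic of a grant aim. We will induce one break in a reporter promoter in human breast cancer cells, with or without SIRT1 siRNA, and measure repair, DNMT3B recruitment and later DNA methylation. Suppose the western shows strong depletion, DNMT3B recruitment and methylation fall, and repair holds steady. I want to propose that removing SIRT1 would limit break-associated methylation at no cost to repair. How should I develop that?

A quick claim of "no cost to repair" would assume that your cells had repaired without SIRT1. In this kind of system, strong bulk knockdown can leave substantial SIRT1 ChIP signal at the break, with recruitment diminished or late. Your positive findings would stand: partial depletion largely prevents DNMT3B recruitment and reduces methylation in silenced clones.

Build the repair claim in this order.

1. Harvest targeting and non-target siRNA cultures uninduced, then at about 0, 4, 16, 24 and 48 hours after induction ends.
2. Crosslink with disuccinimidyl glutarate followed by formaldehyde, sonicate, and blot some material for SIRT1 and acetyl-p53.
3. Most importantly, use that same material for SIRT1 and H4K16ac ChIP at the promoter. Normalize to input and plot against repair.
4. Count repair as spared, within assay sensitivity, only with clear control recruitment and none after knockdown throughout.

Write the aim with the repair requirement unresolved and this time course as its first milestone. Budget for a knockout or degron, with repeat ChIP, as the first thing to try against persistent recruitment.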